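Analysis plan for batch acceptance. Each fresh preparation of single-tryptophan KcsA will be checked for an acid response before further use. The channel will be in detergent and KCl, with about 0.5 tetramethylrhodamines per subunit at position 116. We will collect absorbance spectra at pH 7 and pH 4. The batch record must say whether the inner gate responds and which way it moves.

We will subtract buffer blanks and calculate A520/A554, expecting an increase in acid. In this preparation, stacked dye pairs (H-dimers) become more abundant as the gate opens and the sites separate. Equating dimer with closeness would therefore record a working batch as closing.

Direction will come from homo-FRET, energy transfer that lowers anisotropy between nearby dyes. We will compare anisotropy with a control carrying 0.05 dyes per subunit and verify unchanged lifetimes. A rising absorbance ratio will be entered as "responds," and a narrowing anisotropy gap as "opens."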